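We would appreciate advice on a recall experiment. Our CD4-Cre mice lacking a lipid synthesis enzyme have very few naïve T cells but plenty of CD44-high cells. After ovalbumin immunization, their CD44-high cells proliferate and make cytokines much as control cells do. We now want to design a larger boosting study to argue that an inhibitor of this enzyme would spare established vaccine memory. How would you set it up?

Hold the larger study until you know whether the responders lack the enzyme. When mutant T cells are lost, rare cells that never deleted can repopulate the CD44-high pool. They would respond normally, making an essential enzyme look dispensable.

First, purify naïve cells and both the CD62L-positive and CD62L-negative CD44-high fractions, separately for CD4 and CD8. Use young mice and immunized mice of your assay age. Run genomic PCR that distinguishes intact from excised alleles. Good excision in naïve cells cannot vouch for the responders.

Second, quantify any mixture by floxed-exon qPCR, calibrated to an unaffected locus and Cre-negative floxed cells. For two floxed alleles, r = 2^(−ΔΔCt) puts the gene-bearing share of cells between r and 2r, capped at one. If these cells dominate, mutants have been lost or outcompeted, and your assays are silent about enzyme-deficient memory.

Third, build the recall study around inducible deletion. Immunize, let memory form, delete, and then boost alongside identically treated controls. Verify excision in antigen-specific cells before and after boosting, since recall could also select undeleted cells.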